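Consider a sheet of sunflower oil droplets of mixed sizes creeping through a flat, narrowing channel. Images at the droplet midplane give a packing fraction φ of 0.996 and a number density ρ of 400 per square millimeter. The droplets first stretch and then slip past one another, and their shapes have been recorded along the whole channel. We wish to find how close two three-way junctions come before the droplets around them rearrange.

Write the distance between junction centers as ℓ = α√((1−φ)/ρ). Here the square root is about 3.2 µm. Requiring the junctions to touch gives α ≈ 2.0, or roughly 6 µm.

That requirement can fail, because creeping flow does not keep each contact slow. Even between non-adhesive droplets, a contact can snap shut while its flat portion still spans about one junction width. A better first estimate is therefore about double, near 13 µm. Support for this factor is limited to one emulsion system, so make two checks.

First, follow many contacts and read off the junction separation where fast collapse starts, repeating at different camera and flow speeds. Second, simulate the sheet quasistatically with a vertex model at several cutoffs, using the real size distribution and strain. Keep the cutoff at which simulated droplets yield at the observed elongation, and compare it with the images. Too small a cutoff postpones yielding.

The second check requires droplets that relax faster than they are sheared, and ℓ√ρ below about 0.3. Our estimate gives 0.26, which leaves little margin.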